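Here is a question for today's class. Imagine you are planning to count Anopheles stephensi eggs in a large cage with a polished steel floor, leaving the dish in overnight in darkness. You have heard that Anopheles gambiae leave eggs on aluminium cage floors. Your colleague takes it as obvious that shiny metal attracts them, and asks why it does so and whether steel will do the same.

Let us separate the observation from your colleague's account of it. Laboratory Anopheles gambiae, in large cages with reflective aluminium floors, often lay on the floor when their dish is left unlit overnight. That happens, and it makes the dish count too low.

The reason is on softer ground. I would lean towards the idea that light on a dish gathers the laying there, and that in darkness females spread their eggs around. Your colleague could still be right that the metal draws them, lit dish or not. But finding eggs on a surface does not show that the surface attracted anyone.

Notice also that you have changed both the species and the metal. Your cage might have the same trouble or none at all, and you can find out cheaply. Clean the floor, put in the unlit dish as you intended, and examine the floor next morning. Give that a couple of collection nights. If there is hardly anything there, carry on as you were. What you must avoid is looking only in the dish, seeing few eggs, and blaming the blood meal or the males.

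Now, what if the floor does carry eggs? Shine a dim lamp on the dish from lights-off until morning. For brightness, I would try just enough to distinguish the dish, and be ready to adjust. With gambiae, a lit dish is a serviceable way to collect, though I could not tell you by what margin it beats a dark one.

Then make the comparison yourself. Switch between lit and dark on successive collection nights, leave the dish on the same spot, and clean the floor each time. Count both places, and divide the dish eggs by the sum. If your stephensi are laying on the steel and that fraction rises with the lamp, use it at every collection in every cage you mean to compare.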